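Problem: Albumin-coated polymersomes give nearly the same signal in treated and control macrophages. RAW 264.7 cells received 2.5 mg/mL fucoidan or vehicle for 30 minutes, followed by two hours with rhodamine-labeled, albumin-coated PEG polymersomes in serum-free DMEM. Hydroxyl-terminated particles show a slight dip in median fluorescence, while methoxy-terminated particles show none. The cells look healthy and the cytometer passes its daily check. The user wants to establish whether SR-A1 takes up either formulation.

Possible cause: Two effects are offsetting each other. At this dose, fucoidan can stimulate uptake of protein-free polymersomes by serum-free RAW 264.7 cells across different surface chemistries. An unchanged coated-particle signal can therefore contain substantial receptor blockade. The mechanism is unresolved, and there is no standard correction factor.

Remedy: Measure the stimulation directly. The first step matters most.

1. Repeat the assay with bare and coated versions of both formulations, giving each version fucoidan and vehicle in parallel. Use washed cells and serum-free medium to keep protein off the bare particles.
2. Include a fucoidan dose series for both versions, extending to saturation. Lack of inhibition at a low dose is uninformative.
3. Deduct the matching cell-only background. For each biological replicate, calculate R = median fluorescence with fucoidan / median fluorescence with vehicle.
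4. Test the coating-by-fucoidan interaction on log fluorescence. Treat R(coated)/R(bare) as descriptive only, because it assumes the same stimulation with and without protein.
5. Read the ratios together. When bare R exceeds 1, a coated R below 1 supports recognition of adsorbed albumin. A coated R near 1 may reflect hidden blockade. Two similarly elevated ratios provide no evidence of recognition.
6. Verify that the working dose leaves viability and surface SR-A1 intact.
7. Assess albumin folding on each surface by circular dichroism. A hydroxyl surface can unfold it more than a methoxy surface despite being more polar. Record zeta potential as well, because charge shielding by protein can increase uptake of anionic particles.
8. Confirm SR-A1 with knockdown or a blocking antibody. Polyinosinic acid may not give a decisive answer.

Limits: Support for the stimulation is confined to one cell line and polymer family. Recheck the bare-particle response if you add serum or change cells. Particles that bind scavenger receptors directly, including nucleic acid-coated ones, may simply show reduced uptake.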